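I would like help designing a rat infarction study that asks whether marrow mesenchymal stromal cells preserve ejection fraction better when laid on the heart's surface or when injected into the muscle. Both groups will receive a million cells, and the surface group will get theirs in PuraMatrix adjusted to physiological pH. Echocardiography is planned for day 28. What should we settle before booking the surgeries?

Settle the carrier first, and drop the pH adjustment. Your comparison depends on living cells staying where you put them. NaOH-neutralized PuraMatrix increases death of rat fetal membrane stromal cells within ten minutes, and you should not assume marrow cells escape. A neutral gel that has been sonicated and centrifuged spares cells, but is nearly gone from a beating heart in an hour. A poor day-28 result could then reflect failed delivery.

Unneutralized gel works for coating rat hearts with marrow cells, which tolerate its pH of 4–5 for an hour. For each rat, blend 26 µL of sonicated 2.5% stock with 14 µL of 57% (w/v) sucrose. With the chest open, gently add the cells in 40 µL of Hanks' balanced salt solution and spread the resulting 0.8% gel dropwise.

Expect the coating to retain nearly all its cells at one hour, and injection about a third, so equal starting doses will give unequal retained doses. Book the study with freshly mixed acidic gel, and add a gel-only group to separate the carrier's contribution.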